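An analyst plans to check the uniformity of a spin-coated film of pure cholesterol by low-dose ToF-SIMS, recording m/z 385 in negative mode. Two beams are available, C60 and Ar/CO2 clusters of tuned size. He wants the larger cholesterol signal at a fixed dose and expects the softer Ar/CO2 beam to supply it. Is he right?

Counts equal dose times area times detected ions per impact. With dose and area fixed, the ratio of counts between two beams is therefore the ratio of their yields.

Softness need not raise yield. For positive-mode m/z 369 from dried mouse brain at low dose on the J105, 70 keV Ar/CO2 falls below 40 keV C60. This analyst, though, is measuring negative ions from a pure film, where tuned Ar/CO2 gives both higher yield and less fragmentation. The ratio favours his choice, so he should record m/z 385 with Ar/CO2.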